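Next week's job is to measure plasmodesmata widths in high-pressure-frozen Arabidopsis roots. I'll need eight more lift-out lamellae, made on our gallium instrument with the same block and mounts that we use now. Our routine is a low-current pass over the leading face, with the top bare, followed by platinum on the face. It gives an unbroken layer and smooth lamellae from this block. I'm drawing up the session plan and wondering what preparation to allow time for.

These images come from slabs of frozen root that are cut free, attached to a grid and thinned by an ion beam until electrons can pass through. The beam meets the leading face first, and platinum protects that edge. On a roughly milled face the deposit is uneven and has gaps, which probably contribute to the lengthwise streaks called curtains.

When root sections do curtain, a gentle polish with the top bare isn't enough. The thing to try then is an organometallic platinum cap, a 1 nA polish and a face coat, which together give continuous cover and minimal streaking. Experience with that varies from lab to lab, so I would check it beside sections polished at 1 nA before capping.

But our layer is already unbroken and our lamellae are already smooth, with this very block, mount and instrument. Whether that sequence owes its benefit to the cap or to the polish and coat, it has nothing to repair here. It would only use up microscope time.

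That leaves me with the ordinary plan:

1. I'll lift out and attach the eight sections as usual, choosing regions with plenty of cell walls.
2. I'll give each leading face our normal low-current pass.
3. I'll coat the faces at our established angle and for our established time, then take my customary look at the coverage.
4. I'll thin with our standard series of decreasing currents, watching the surfaces as I go.
5. I'll transfer the grid cold and take cryo-TEM overviews to find the plasmodesmata. Those images will also show me the platinum edge and the lamella quality at no extra cost.
6. I'll collect tilt series and measure the channel widths in the reconstructions.

I'm booking a session of the normal length and keeping our preparation as it stands.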